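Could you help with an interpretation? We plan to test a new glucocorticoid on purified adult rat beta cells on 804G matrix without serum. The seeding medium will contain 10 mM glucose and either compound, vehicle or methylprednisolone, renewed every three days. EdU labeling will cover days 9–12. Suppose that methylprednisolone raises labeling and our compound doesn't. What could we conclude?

With a readout that late, I first look at how the cells spend the preceding days, because living material brings its past into an assay. Yeast's ADH2 promoter, for instance, is strong in cells grown on ethanol but weak in minimal-medium cultures that reach ethanol by exhausting their glucose, possibly because protein synthesis is then limited.

In your system, the damaging history is a wait before the first dose. These cells can lose their proliferative response to glucocorticoids by day 6 while staying alive, making a late negative inconclusive. But your compounds are in the seeding medium, so there is no wait, and continuous treatment keeps recruiting cells for about two weeks.

Run it as written and read it normally: your compound doesn't detectably stimulate DNA synthesis at the tested dose under these conditions.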